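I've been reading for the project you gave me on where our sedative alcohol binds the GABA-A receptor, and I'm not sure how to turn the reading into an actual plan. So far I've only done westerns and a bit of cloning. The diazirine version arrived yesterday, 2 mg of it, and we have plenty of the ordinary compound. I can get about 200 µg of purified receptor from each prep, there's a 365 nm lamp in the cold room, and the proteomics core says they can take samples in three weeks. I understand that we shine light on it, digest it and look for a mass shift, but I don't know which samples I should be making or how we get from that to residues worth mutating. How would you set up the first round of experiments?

Start with a pilot to find adducts, then test competition. Aliquot the probe in ethanol, store it dark at −20 °C, and confirm that it still modulates the receptor.

Make four 25 µg samples with matched solvent: probe plus UV, the same with excess ordinary compound, probe without UV, and UV alone. Try probe near its EC50 and competitor at 20-fold excess or more, solubility permitting. Incubate for 30 minutes, then irradiate on ice for about 10 minutes, checking beforehand that your lamp bleaches the diazirine's 350 nm absorbance.

Ask the core now about detergent compatibility, trypsin and chymotrypsin digests for transmembrane coverage, and searching for the probe's mass minus N2.

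Next, try four probe concentrations, favoring sites whose labeling plateaus, and repeat competition in triplicate at low probe. Competed sites come first, but keep uncompeted ones that label at low probe as unresolved, since a weak alcohol may not displace the probe from a real site. We'll dock both compounds in a structure and mutate the pocket lining, which can lie one or two helical turns from the labeled residue.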